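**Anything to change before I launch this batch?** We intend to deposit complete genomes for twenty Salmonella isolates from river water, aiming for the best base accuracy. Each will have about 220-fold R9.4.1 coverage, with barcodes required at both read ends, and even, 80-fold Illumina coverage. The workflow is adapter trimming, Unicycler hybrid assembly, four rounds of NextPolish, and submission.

**Best answer:** Barcode cross-talk is the standard worry with a batch, but requiring both ends keeps it low.

What catches my eye is four helpings of the same correction. Repeating a method does little for mistakes it is unable to detect. Those need different information, and even a messy source will serve if the mess can be cleared afterwards.

Your four rounds all use short reads, which probably can't resolve the errors Unicycler leaves in repeats. You would submit genomes with several dozen errors each, while holding long reads that could help remove most of them.

Add a single medaka run between Unicycler and NextPolish, using the model that corresponds to your basecaller. It will look like sabotage, since an assembly with tens of errors comes out with around two thousand. Most are homopolymer indels, though, and after NextPolish you should be down to about six. Keep your four rounds, don't put Racon after medaka, and make sure the submission script takes the last NextPolish output.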